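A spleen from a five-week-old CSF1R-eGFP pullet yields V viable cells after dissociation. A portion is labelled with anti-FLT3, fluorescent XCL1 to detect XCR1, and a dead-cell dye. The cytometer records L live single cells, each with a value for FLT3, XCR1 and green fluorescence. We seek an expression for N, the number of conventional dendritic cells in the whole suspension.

The transgene and the native CSF1R gene are expressed separately, so cDCs with equal surface CSF1R can be green or dark. Let C be the FLT3-high XCR1-positive events among all live singlets, and p their green fraction. Representative sampling gives

N = (C ÷ L) × V.

Selecting eGFP first leaves pC events and therefore returns pN. With p near 0.8, a fifth goes missing. Since p is poorly established and may vary, obtain C directly by plotting FLT3 against XCR1 without an eGFP gate. Measure p afterwards in each bird.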